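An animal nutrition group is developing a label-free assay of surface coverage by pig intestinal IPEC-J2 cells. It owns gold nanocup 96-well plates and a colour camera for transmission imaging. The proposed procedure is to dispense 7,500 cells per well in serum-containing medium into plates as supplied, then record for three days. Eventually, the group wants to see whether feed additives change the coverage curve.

**Question 1. Which two changes are most likely to improve the signal, and why?**

The group should coat with polyethyleneimine (PEI) and seed more heavily, starting at 100 µg/mL and 20,000 cells per well. Nanocups sense only their immediate surroundings, so a rounded cell barely touching the gold is nearly invisible. Serum proteins do not guarantee close contact, whereas a positively charged film attracts cells and encourages flattening. Leaving room for growth also means leaving much of the sensor empty.

**Question 2. How is the assay performed and read?**

Every well, blanks included, receives 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Two sterile water washes remove the toxic unbound polymer. Wells are equilibrated in warm medium with the relevant additive before the cell-free baseline is recorded, since film and medium both influence refractive index. That liquid is replaced by 100 µL of identical medium holding 20,000 cells, and images are taken every 15 minutes for 72 hours.

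Sucrose standards identify the most responsive colour channel, possibly red. For each frame, corrected intensity = pixel intensity − mean cell-free background. Covered area and amplitude are followed over time. A plateau is expected near three days, and counts as full coverage only if images or crystal violet agree and coated blanks remain flat. Tight junctions require a separate test.

**Question 3. What must be checked before relying on it?**

The preference for PEI comes from Caco-2 on a single platform, and laboratories disagree. The group should first compare it with bare gold, poly-L-lysine and collagen IV, then select the lowest concentration within 0–1,000 µg/mL that saturates the signal with healthy cells and agreeing replicates. Density should be scaled to well area and titrated beyond 20,000. Some uncoated or collagen wells should accompany additive comparisons, because PEI could bind charged additives or conceal attachment effects. Matrix-specific adhesion calls for a matrix coat.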